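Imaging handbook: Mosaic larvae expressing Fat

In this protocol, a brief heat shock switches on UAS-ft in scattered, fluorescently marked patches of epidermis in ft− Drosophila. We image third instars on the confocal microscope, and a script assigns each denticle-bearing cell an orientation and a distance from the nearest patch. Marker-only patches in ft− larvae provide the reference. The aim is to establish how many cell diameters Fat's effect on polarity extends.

These orientation profiles arise from signalling plus anything else that accompanies transgene expression, so marker-only references can exaggerate reach.

1. Induce identical Fat patches in ds− larvae. With Fat's partner Dachsous missing, they show what shifts without signalling.
2. Induce marker-only patches in ds− larvae, because that mutant has its own background polarity.
3. At each distance, compute Fat minus marker-only within each mutant, then take the ds− difference from the ft− difference. This cancels nonspecific effects, assuming both mutants share them.
4. Accept only consecutive distances from the patch where the remaining response exceeds its uncertainty across larvae, since relay cannot skip cells.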